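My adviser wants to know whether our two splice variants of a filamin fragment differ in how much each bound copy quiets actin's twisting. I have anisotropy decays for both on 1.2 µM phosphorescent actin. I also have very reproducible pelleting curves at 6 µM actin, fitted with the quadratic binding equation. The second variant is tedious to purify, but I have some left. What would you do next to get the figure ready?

Spend that protein on pelleting at 1.2 µM actin, and run the first variant too. Multiply your reaction volume by five, duplicate the decay experiment's conditions, including dye and any phalloidin, and cover all its doses. Use the measured copies bound per protomer as your x-axis.

Your quadratic handles depletion but still assumes that Kd and Bmax hold after dilution. They can hold for one variant and miss roughly twofold for another, creating a false difference per copy. That possibility rests on little evidence, so let the new curves decide for each.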